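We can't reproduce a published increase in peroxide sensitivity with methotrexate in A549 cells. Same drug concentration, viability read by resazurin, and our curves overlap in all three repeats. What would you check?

I would check the medium first, then the timing. Ordinary serum supplies thymidine and hypoxanthine that can bypass methotrexate, while pyruvate in the medium destroys peroxide directly. Where the curves overlap is a useful clue: little killing suggests peroxide is being lost, complete killing means the doses are too high, and two full, matching curves point towards methotrexate or the readout.

- Methotrexate may be ineffective under your conditions. Match the paper's medium, folate level and serum, and try 10% dialysed serum with fresh drug. Methotrexate alone should clearly reduce cell counts by 72 hours.
- The schedule may differ. Match the pretreatment length and whether drug stays on during the challenge. If these are not stated, compare 2, 24 and 48 hours in subconfluent cells.
- The effective peroxide dose may be different. A549 cells have high NRF2 activity and clear it quickly, so match cell number and volume per well. Dilute it fresh and give a one-hour pulse in pyruvate-free medium, starting with twofold steps from about 30 µM to 4 mM.
- Resazurin may be masking a shift. It reports reducing activity, and cells arrested by methotrexate can enlarge and give more signal each. Replace the medium before adding it, stay within the linear range and count live nuclei in parallel.

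For the next attempt, I would cross normal and dialysed serum with vehicle and methotrexate, run the peroxide series, and take both readouts 24 hours later. Normalise each curve to its own no-peroxide control. Check how the paper did this, because normalising everything to untreated cells can make simple additive toxicity look like sensitisation.

If the curves still overlap with demonstrably active methotrexate, try a clonogenic assay on authenticated, mycoplasma-free cells and ask the authors for their exact protocol. A negative result after that is reasonable evidence that the effect does not hold in your cells.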